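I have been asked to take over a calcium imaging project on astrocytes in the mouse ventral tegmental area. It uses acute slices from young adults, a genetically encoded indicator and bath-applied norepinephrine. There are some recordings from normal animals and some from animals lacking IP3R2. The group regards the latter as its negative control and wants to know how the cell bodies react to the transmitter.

Calling them a negative control assumes two things, and I need to test both.

One is that normal cells respond in our hands. Norepinephrine at 10 μM can activate nearly all of them, yet findings conflict between laboratories without an established explanation. I will inspect those recordings first. Should they show nothing, I will try hippocampal astrocytes to check the preparation and postpone any genotype claim.

The other is that losing IP3R2 brings silence. That is largely true of somata elsewhere, but here stored calcium can apparently escape by another route. I should be ready for most mutant cells to respond, with big oscillations replaced by a plateau of roughly one third the height. Support for this is narrow, so our own traces must decide.

My comparison therefore needs size and shape, which a tally of active cells discards. I will normalize against pre-drug fluorescence, measure maximum ΔF/F0 and its integral for sixty seconds from each slice's onset, and plot the genotypes together. I will skip peak frequency, because plateaus have no reliably separable peaks.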